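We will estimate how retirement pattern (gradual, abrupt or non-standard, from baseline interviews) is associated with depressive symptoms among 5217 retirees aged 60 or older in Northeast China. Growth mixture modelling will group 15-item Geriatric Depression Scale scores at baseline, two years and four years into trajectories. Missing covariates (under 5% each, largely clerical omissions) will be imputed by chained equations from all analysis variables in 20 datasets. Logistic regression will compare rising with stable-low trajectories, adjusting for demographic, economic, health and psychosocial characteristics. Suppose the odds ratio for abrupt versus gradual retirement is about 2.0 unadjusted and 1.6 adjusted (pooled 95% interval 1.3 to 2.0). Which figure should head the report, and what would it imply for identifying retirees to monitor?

If the adjusted association proved wrong despite sound diagnostics, one place to look would be imputation, since convergence cannot show whether values were missing for unrecorded reasons. Here, though, each covariate is under 5% missing, the omissions are largely clerical, and the imputation uses all analysis variables, including the outcome. Erasing an odds ratio of 1.6 would require extreme errors in a small share of the data. That is unlikely, and the pooled interval already includes imputation uncertainty.

A second hidden step is treating estimated trajectories as known. With three measurements, some retirees will be placed in the wrong class even when the model fits well. Such errors usually weaken an association and make its interval somewhat too narrow. Creating this association would require misclassification strongly tied to retirement pattern, and nothing described suggests that.

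The remaining possibility is that the number is right but misread. Poor health may have prompted abrupt retirement, while income and loneliness measured afterwards may be its consequences. Adjustment can therefore leave some confounding while removing part of a real effect. This matters for a causal claim, and the fall from 2.0 to 1.6 cannot be assigned wholly to confounding, but it does not undermine the stated aim of estimating an association.

The report should lead with the adjusted odds ratio of 1.6 (95% interval 1.3 to 2.0), with the unadjusted 2.0 beside it. Among retirees alike on the measured characteristics, abrupt retirement goes with about 60% higher odds of a rising rather than stable-low trajectory. The 2.0 describes the contrast when only retirement pattern is known. Abrupt retirement is thus a reasonable, modest marker for closer follow-up, adding information beyond health and social circumstances. It is too weak to select people on its own, so monitoring should combine it with current symptom scores and other risk factors, guided by absolute risks.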